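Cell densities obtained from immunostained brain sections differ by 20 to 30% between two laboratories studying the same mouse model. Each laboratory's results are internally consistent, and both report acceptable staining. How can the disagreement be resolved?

Exchange material to find the step where the numbers diverge. Start by having both laboratories count the same blinded images, because counting rules and thresholds are the likeliest cause and the cheapest to test.

If those counts agree, image the same slides in both laboratories to test microscopy and region boundaries. If they still agree, split adjacent sections from four to six animals and compare staining. Check section thickness and shrinkage too, since 10% linear shrinkage raises density per area by about 23%. Any remaining gap points to fixation or the animals, including age, sex and substrain.

Then adopt a shared protocol, using optical fractionator estimates of total cell number as the reference. If a constant offset persists, compare effects relative to each laboratory's own controls.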